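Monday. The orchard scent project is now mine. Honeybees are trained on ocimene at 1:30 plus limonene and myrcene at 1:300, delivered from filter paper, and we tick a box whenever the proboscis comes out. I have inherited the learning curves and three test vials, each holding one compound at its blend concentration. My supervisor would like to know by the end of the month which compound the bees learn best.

None of those vials is weaker than what the bees meet in training. With a tick-box response, all three could score as highly as the blend even if two are barely learnt. I need every compound at 1:3000, ten times below the minor ingredients, as well as at 1:300 and 1:30.

This week I will check that spare bees can learn and tell apart the compounds at 1:3000. I will also try the series on our rig, as the evidence for that margin is slim. Uniformly high responses mean diluting again, while uniform silence means trying 1:1000.

Then I can train 30 or more bees per blend and work upwards through unrewarded tests, randomised within dilution, with a briefly rewarded blend trial between them. I will log and drop bees that abandon the blend. Alongside proportions, I want Cochran's Q and McNemar tests against the blend at 0.05/9.

If only ocimene holds up at 1:3000, rotating the dominant compound and adding an equal-ratio group will tell me whether its abundance explains that.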